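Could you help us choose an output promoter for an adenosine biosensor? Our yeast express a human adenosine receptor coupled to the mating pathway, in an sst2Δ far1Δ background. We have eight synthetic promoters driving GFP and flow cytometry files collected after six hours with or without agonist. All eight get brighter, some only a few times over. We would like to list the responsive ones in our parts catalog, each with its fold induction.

Listing raw ratios could label unregulated promoters as responsive. Activating the mating pathway can lift protein per cell roughly three- to fourfold from any promoter, even without Far1.

Run PGK1-GFP, TDH3-GFP and reporter-free versions of your sensor through the same treatment, matching the integration site. Subtract treatment-matched autofluorescence, divide by linear side scatter, and only then calculate treated over untreated. Both constitutive controls should land near one, or the correction is inadequate. Shortlist promoters that clearly exceed them, confirm by mRNA, and catalog both raw and corrected ratios.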